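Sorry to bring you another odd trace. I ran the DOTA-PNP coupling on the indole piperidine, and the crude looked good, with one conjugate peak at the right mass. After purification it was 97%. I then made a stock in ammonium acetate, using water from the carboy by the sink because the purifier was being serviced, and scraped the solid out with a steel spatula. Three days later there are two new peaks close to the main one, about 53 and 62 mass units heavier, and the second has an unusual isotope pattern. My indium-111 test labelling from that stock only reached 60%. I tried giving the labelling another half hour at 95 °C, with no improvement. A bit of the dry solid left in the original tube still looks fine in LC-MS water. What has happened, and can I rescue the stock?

Your DOTA has almost certainly picked up metals. The +53 peak fits iron(III), and +62 fits zinc, whose isotopes at 64, 66 and 68 explain the pattern. The spatula and carboy water are the likely sources, though the ammonium acetate could contribute. These metals occupy the chelator and compete with the tiny amount of indium, so extra heating won't help.

I'd make a fresh stock from the dry solid. Use ultrapure or trace-metal grade water, Chelex-treated ammonium acetate, and plastic tools and tubes. Dissolve it directly in its tube if there's too little to weigh, then freeze single-use aliquots. Check one by LC-MS and label it at pH 4 to 5 and 95 °C for 15 to 30 minutes. If labelling is still poor, test a trusted DOTA compound to check the labelling buffer and indium.

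The old stock is partly recoverable. Freeze it now, then isolate the uncomplexed peak by HPLC with a shallow gradient, ideally after flushing the system with EDTA and then water. Chelex or EDTA will catch loose metal but won't readily strip it from DOTA, and the strong acid needed for that could damage your indole.

If you only need a rough test meanwhile, more conjugate per labelling may raise incorporation, at the cost of molar activity.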